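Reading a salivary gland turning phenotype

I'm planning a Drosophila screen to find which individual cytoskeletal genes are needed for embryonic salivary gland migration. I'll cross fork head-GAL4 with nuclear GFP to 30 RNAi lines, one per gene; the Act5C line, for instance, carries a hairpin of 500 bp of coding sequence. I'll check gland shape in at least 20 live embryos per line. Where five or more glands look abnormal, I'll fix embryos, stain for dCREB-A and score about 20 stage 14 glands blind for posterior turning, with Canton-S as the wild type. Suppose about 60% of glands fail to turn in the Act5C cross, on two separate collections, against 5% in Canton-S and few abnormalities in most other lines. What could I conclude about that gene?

The obvious reading is that Act5C is needed for posterior turning. A failure rate of 60% against 5%, seen in two collections, is well beyond sampling noise. Most other lines look normal with the same driver, so GAL4, GFP or a general response to double-stranded RNA is an unlikely explanation.

Those lines do not control for silencing that depends on this hairpin's sequence, however, and for an actin that matters a great deal. Drosophila has six actin genes with very similar coding sequences. Act42A, the other cytoplasmic actin, encodes an almost identical protein and is also expressed in embryos. A 500 bp coding hairpin is diced into many roughly 21-nucleotide siRNAs, and some will very probably match Act42A well enough to silence it. The defect could therefore reflect loss of both cytoplasmic actins, even if losing Act5C alone were tolerated. Repeating the cross would reproduce the same ambiguity, as would another coding-region hairpin.

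To separate the genes, use two independent hairpins against the divergent untranslated regions of Act5C and confirm that Act42A is spared, or examine an Act5C mutant, allowing for maternal product. Rescue alone would be less decisive, because extra Act5C could make up for the loss of either actin.

As it stands, the result supports a requirement for cytoplasmic actin in gland turning, but you could not conclude that Act5C individually is required.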